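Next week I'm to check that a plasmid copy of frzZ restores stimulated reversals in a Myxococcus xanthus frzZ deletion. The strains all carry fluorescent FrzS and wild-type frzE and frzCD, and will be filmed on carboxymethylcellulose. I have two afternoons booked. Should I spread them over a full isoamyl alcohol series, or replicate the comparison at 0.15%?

Judging a regulatory mutant by its switching rate at one high dose gives me pause. Cells that have lost an inhibitor can almost stop reversing there, probably from over-signaling, which is how FrzE receiver mutants come to resemble kinase nulls.

But that collapse needs the inhibition to be missing, and my strains all keep an intact FrzE receiver. What I'm removing and putting back is an amplifier. Without FrzZ, cells signal more weakly and reverse at a moderate rate at high dose, so recovery toward wild type means what it appears to mean.

I'll replicate at 0.15%, where wild type reverses plentifully. Each afternoon I'll film fresh cultures of the complemented strain alongside wild type and the deletion, both carrying empty vector, and compare verified reversals per unit of tracked time.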